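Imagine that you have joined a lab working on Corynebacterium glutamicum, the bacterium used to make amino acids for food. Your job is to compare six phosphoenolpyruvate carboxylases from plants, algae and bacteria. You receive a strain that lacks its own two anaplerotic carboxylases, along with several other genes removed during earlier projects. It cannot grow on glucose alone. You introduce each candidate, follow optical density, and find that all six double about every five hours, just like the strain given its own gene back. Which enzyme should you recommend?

You cannot say yet, because one flask is missing. You need the wild type.

Growth tells you about an enzyme only while that enzyme is what holds the cell back. This strain has been through years of engineering and may have picked up some unrelated defect. If so, a barely adequate enzyme and an excellent one will both carry it to the same limit. So will the native gene, which is why agreement with your positive control is so misleading.

Start by reading the strain's history. Look especially for repeated marker recycling with Cre-loxP, which can rearrange DNA even when every intended deletion checks out. If you find that, and editing is easy in your lab, begin a replacement at once.

Next, grow three cultures in the same medium: the wild-type parent, the host with empty vector, and the host with its native gene. Plot the natural log of OD against time and take the slope during exponential growth. Divide the native rescue's slope by the parent's. Suppose the parent doubles in an hour and a half. Your five-hour rescue has then recovered only 30 percent of normal growth. Plasmid burden and expression can account for some shortfall, so there is no magic number, but a gap that large with six different enzymes tied should worry you.

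What then? Go back to a healthy parent and delete only what the selection requires, using a clean method such as Cas9 editing. Keep the cells on a medium that bypasses the missing reaction, and remove the editing plasmids. Resist simply fixing your favourite suspect in the old strain, since you may have guessed wrong.

Run the three controls again to see whether rebuilding helped, and then compare all six enzymes. If they still tie, measure their activities in extracts. Finally, measure amino acid yield and by-products, because a slower grower may be the better producer.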